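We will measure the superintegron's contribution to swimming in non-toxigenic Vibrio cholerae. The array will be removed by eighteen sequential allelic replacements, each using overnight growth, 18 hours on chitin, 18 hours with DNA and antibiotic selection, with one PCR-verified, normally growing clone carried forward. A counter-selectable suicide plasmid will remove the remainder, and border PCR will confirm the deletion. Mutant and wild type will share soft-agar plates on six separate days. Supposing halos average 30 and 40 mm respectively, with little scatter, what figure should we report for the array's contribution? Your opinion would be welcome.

Let's follow the cell that ends up on the soft agar. We start with wild type, grow it overnight, hold it on chitin for about 36 hours, select, and keep one colony. Everything in that colony's genome goes forward, and every sibling that could have diluted out a new mutation is left behind. We do this eighteen times, then pass through further bottlenecks for the suicide plasmid. Meanwhile, our comparison strain has been through none of it.

How much could we pick up? Roughly a thousand generations, at roughly one mutation per genome per one or two thousand generations, gives us something approaching one mutation by chance alone. A random hit would seldom affect swimming, but these conditions also select. We spend about four weeks on chitin, with repeated starvation and surface growth, which can favour changes in rpoS, quorum sensing and cyclic di-GMP signalling. Those pathways also govern motility, and one such mutation could easily take a quarter off a halo.

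Would we notice? PCR sees only the junctions, and motility mutants often grow normally. Six days of plates measure the same lineage six times, so tight scatter cannot tell us the cause. The halo also depends on growth and chemotaxis, although our growth screen makes a gross growth defect unlikely. Since the array consists largely of weakly expressed cassettes, with no core flagellar machinery, a passenger mutation is at least as credible as the deletion.

So we can report that this strain makes halos 10 mm, or 25%, smaller, but we have no figure yet for the array's contribution, which could well be zero. We should sequence the mutant and its actual parent, repair any secondary mutations, and repeat the assay. Frozen intermediates would show when the defect appeared. Only a difference that survives repair, or recurs in an independently built deletion, belongs to the array.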